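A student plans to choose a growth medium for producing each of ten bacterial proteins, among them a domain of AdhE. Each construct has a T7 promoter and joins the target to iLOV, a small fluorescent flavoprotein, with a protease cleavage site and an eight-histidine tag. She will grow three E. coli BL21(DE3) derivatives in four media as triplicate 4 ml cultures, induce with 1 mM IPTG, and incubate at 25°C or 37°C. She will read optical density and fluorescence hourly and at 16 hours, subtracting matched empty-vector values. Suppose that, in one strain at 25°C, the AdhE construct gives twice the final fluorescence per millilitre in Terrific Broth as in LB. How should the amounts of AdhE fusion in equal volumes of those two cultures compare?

Each iLOV domain fluoresces by binding one flavin mononucleotide, which E. coli makes itself. It needs no slow, oxygen-dependent chromophore maturation, so the poorer aeration of a dense Terrific Broth culture should have little effect on brightness per molecule. Because each fusion carries one iLOV, fluorescence within the reader's linear range tracks the amount of fusion with a folded tag.

Rich media and cells also fluoresce, largely through their own flavins, and this background differs between Terrific Broth and LB. The matched empty-vector subtraction accounts for that difference. Construct, strain and temperature are the same, so the remaining signals can be compared directly.

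The Terrific Broth culture should therefore contain about twice as much AdhE fusion as an equal volume of the LB culture. This need not mean twice as much per cell, since Terrific Broth usually supports denser growth. Dividing by optical density would show how much of the gain comes from extra biomass, but for yield per millilitre, Terrific Broth is the better of the two.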